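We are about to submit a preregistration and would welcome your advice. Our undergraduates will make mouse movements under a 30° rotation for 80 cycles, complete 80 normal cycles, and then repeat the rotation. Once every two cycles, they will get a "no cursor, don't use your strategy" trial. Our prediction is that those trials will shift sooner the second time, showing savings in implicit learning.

Replace those trials with an aim report before every reach in both exposures, and analyze hand angle minus reported aim. People don't always drop a strategy on command, and they aim far more early in relearning, so your prediction could come true with implicit learning unchanged or even reduced. Confirm the result with about ten straight-to-target, no-feedback cycles after each exposure. Also register a control group whose first rotation follows matched normal practice. Your 80 washout cycles can themselves suppress adaptation, so judge any decrease against that group.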